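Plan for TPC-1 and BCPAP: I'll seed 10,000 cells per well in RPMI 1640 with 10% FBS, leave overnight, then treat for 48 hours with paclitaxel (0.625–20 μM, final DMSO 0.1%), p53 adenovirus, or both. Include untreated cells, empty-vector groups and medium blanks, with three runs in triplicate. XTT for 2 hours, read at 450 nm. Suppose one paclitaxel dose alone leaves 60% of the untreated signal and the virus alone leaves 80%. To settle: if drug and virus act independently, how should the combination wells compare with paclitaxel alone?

Independence means that the virus removes the same fraction of signal whether or not paclitaxel is present, so the surviving fractions multiply.

Your untreated wells lack DMSO, which could in principle contribute to the apparent drug effect. However, 0.1% is about 14 mM and usually changes growth by a few percent at most, against your 40% reduction. It is also present in both paclitaxel and combination wells, so it should not alter that comparison.

The other consideration is headroom. With roughly daily doubling, 10,000 cells could become 40,000–60,000, approaching confluence in a 96-well plate. Strong flattening of the control signal would understate both single effects. A two-hour XTT incubation is fairly short, though, and resolving a 20% drop with virus argues against a hard ceiling, so I would keep the calculation as it is.

Expect 0.60 × 0.80 = 0.48, or about 48% of the untreated signal after blank subtraction. The combination wells should therefore read 20% lower than paclitaxel alone, a gap of 12 percentage points. That improvement is what independence predicts, so only a signal reliably below 48% would suggest synergy. Your empty-vector groups will show how much of the viral effect is due to p53.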